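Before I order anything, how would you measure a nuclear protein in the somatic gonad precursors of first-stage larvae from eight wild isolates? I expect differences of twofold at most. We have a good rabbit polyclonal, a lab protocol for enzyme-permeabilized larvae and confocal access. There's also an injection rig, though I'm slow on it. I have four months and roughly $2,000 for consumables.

I'd immunostain, since tagging eight isolates could eat your four months. First check their CaeNDR sequences for variants in the antigen, and pilot the antibody for titration and specificity, using a null or RNAi.

Pilot digestion on all eight too. Strains can need about 7 to 30 minutes in pronase, and underdigestion mimics low protein. Check each tube every few minutes and stop when fragments and single cells start to increase.

Collect one-hour hatches and fix at one age, before Z1 and Z4 divide. Spike every tube after fixation with a distinguishable, separately digested reference strain, and co-stain with mouse anti-histone to control for permeability. Find Z1 and Z4 by DAPI, flanking the two germ cells, and measure background-subtracted whole-nucleus intensity blind, relative to histone and then the reference.

Aim for 20 to 30 larvae per isolate in four independent preps, each containing all eight. Staining reagents should cost around $1,000. Spend the rest on CRISPR-tagging the highest and lowest isolates as confirmation, or any that resist digestion or have an altered epitope.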